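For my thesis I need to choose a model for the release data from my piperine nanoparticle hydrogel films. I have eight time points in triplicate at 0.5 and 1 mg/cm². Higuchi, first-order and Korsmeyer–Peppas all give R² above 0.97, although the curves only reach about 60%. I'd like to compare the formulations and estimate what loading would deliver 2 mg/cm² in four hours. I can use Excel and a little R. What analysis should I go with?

Use Korsmeyer-Peppas descriptively, and compare formulations on measured release. It suits data up to 60%, where all three models look alike, so R² can't choose between them. Fit each replicate with nls in R and report k and n with confidence intervals. Compare four-hour release or area under the curve using Welch's t-test, plotting both percentage and mg/cm².

None of these models can reliably predict your loading. If you reach 60% at four hours, proportional scaling gives 3.3 mg/cm², but that is far beyond your data, and poorly soluble piperine may plateau. If your particles are amorphous and the gel persists for hours, the mass released could even fall, probably through precipitation inside the film. Check whether doubling the loading doubled the amount released. If it did, test 2, 3.5 and 5 mg/cm² under sink conditions alongside a 1 mg/cm² control, and interpolate. If it rose much less, or stalls or falls at higher loadings, try a faster-eroding film or a larger area.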